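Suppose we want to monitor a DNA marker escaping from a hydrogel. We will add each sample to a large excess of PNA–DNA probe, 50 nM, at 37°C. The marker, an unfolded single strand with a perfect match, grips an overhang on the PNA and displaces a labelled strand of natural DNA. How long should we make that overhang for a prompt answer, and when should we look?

Many of you will say six bases, remembering where all-DNA rates flatten at room temperature. Here that risks mistaking slow detection for poor release. Within one family of unstructured sequences, PNA–DNA displacement at 37°C keeps quickening through ten bases, and still only approaches 10⁵ M⁻¹s⁻¹. Ninety percent reaction takes 2.3 divided by the product of rate constant and probe concentration, so pencil in 8 to 26 minutes. Our marker might differ, so we follow six, eight and ten bases to completion beside a blank. We choose ten unless shorter is as fast, and wait out its measured 90% time.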